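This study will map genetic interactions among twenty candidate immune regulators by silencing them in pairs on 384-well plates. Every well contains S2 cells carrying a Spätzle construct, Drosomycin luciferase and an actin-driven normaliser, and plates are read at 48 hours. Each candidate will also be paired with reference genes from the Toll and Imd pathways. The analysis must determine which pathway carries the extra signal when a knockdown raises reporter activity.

Base pathway assignments on the pairings with MyD88 and Imd. Divide each pair's normalised signal by that of the candidate paired with GFP dsRNA. Suppression shows that the adaptor is needed, without establishing gene order. Do not use Relish as a negative control or count suppression by its knockdown as Imd involvement. This Toll response needs Relish alongside Dorsal, yet survives silencing of PGRP-LC, Imd, Tab2 or Kenny. Because findings vary between laboratories, verify that pattern with single knockdowns before running the matrix.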